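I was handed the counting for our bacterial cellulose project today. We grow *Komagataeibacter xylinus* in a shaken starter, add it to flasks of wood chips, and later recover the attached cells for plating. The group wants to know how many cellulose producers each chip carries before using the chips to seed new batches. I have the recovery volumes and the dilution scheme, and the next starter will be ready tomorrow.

Normally I would count every colony as a producer, but that assumes the trait survives the starter. Shaking can favor mutants that stop making cellulose, and chips may retain them among their neighbors. If a quarter are nonproducers, I will overshoot by a third.

I don't know our frequency, so I'll disperse and plate both starter and chip harvest, count the colony types separately, and confirm which makes cellulose. I'll report both nonproducer fractions, then calculate producer CFU per chip as producer colonies × dilution factor × recovery volume / plated volume.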